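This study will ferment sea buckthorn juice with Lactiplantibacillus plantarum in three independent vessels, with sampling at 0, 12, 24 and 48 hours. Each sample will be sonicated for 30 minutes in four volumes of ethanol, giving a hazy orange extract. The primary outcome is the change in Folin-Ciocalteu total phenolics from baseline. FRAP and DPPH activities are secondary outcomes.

Every assay will be run on resuspended, uncleared extract, with solids removed only after the reaction is complete. Earlier removal, whether by membrane or fast centrifugation, can forfeit around a fifth to a third of the Folin response, probably because reactive compounds leave with the particles. DPPH should suffer much less. The share lost may change during fermentation and conceal a real rise, so no constant correction will be applied.

Reactions will be staggered for equal timing, passed through 0.22 μm Nylon 66 and read immediately, using 760 nm for Folin. Standards and reagent blanks will receive identical handling. Gallic acid equivalents will be dilution factor × (blank-corrected absorbance − intercept)/slope, with changes calculated within each vessel.

Since this approach has little independent validation, the 0- and 48-hour extracts will also be assayed after prior filtration. We will report the shortfall as 100 × (1 − prefiltered/postfiltered). Controls will comprise filtered versus unfiltered reacted standards, filtered sample blanks without colour reagent, and agreement between two dilutions. Folin results will be interpreted as including non-phenolic reductants.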